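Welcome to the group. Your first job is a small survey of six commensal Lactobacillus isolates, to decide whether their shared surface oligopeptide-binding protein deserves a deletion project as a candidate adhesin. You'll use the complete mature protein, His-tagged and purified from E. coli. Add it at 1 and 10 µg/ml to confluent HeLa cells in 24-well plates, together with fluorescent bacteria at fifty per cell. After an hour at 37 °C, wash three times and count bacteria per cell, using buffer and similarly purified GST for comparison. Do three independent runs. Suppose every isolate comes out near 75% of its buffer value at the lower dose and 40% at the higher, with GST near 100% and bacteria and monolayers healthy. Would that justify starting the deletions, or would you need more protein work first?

The protein comes out of E. coli, so endotoxin or other contaminants could come with it. Similarly purified GST does nothing, though, and both bacteria and monolayers stay healthy. GST won't carry identical impurities, but I have little reason to blame the preparation, toxicity or simply adding protein. Poor folding would worry me more after a negative result, and using the complete mature protein avoids the artificial surfaces of a fragment.

Once in the well, it could occupy sites on the HeLa cells, as I'd hope. It could also bind peptides in the medium, but assuming a typical mass near 60 kDa, the higher dose is only about 0.17 µM, making nutrient depletion implausible. It could settle on the bacteria instead, masking another adhesin or clumping them so that they wash away. Adding everything together leaves that open, although nothing described points to it. Pretreating and washing the cells might locate the effect, but a reversibly bound competitor could wash off too, so a negative result wouldn't stop me.

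At washing and counting, lost HeLa cells could lower the total signal, but the monolayers are healthy and I'm counting bacteria per cell. Confluence leaves little bare plastic to compete for, and counting individual bacteria makes modest changes in brightness unimportant.

That leaves a dose-dependent reduction of about 25% and 60% in all six isolates over three runs. The remaining adhesion is unsurprising, since the block may be incomplete and lactobacilli commonly have several adhesins. I still don't know whether the native protein on the bacterial surface contributes to attachment, but more work with the soluble form can't settle that, whereas a deletion tests it directly.

I'd be confident that this is a worthwhile candidate, though less sure that it will prove to be an adhesin. I would start the deletions without further protein work.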